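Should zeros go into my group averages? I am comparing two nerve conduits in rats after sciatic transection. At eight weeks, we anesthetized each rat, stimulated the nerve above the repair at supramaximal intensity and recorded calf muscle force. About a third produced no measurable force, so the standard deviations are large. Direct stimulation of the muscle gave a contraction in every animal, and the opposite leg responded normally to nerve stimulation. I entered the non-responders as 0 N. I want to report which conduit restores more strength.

Yes, keep them and compare the groups as you planned.

Zeros need a closer look when the score depends on an animal choosing to take part. On the Rotarod, for example, a trained rat with a thoracic injury may not bother to grip. Scoring that as inability adds noise and weakens the group contrast, so you would record attempts separately under a rule set beforehand.

Your rats were anesthetized and the contraction was driven electrically, so willingness played no part. Your controls also show that the muscle could contract and the equipment worked. A zero means the repaired nerve delivered no measurable force, which is the outcome you set out to measure. Excluding those animals would exaggerate recovery, especially for the conduit that fails more often.

Use one force value per rat, zeros included. Plot every point and report the difference in means with a bootstrap confidence interval. A permutation test will give you a p-value without assuming normality. State how many rats in each group had no response. The wide spread reflects real variation in how well the repairs worked.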